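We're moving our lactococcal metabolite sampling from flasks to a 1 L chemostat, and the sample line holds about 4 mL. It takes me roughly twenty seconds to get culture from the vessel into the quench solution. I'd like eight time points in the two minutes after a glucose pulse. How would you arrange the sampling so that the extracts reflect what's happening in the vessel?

I'd fit a short, narrow sampling line that discharges straight into the quench, aiming for a transfer under one second. Lactococcal ATP and glycolytic intermediates turn over in seconds, so twenty seconds in the line would erase the early response, and the 4 mL holdup exceeds a typical sample.

Use about 30 cm of 0.8 mm bore tubing, which holds 0.15 mL, with its inlet near the impeller and a pinch valve outside. Around 0.3 bar of nitrogen overpressure should deliver roughly 1 to 2 mL per second, provided the vessel is rated for it and the overflow is clamped. Otherwise, pull with a syringe preloaded with quench.

Discard 0.5 mL immediately before each sample, then collect 1 to 2 mL into a preweighed tube and reweigh. Take three baselines, inject concentrated glucose in one shot, and sample at 5, 10, 20, 30, 45, 60, 90 and 120 seconds. Have a helper swap tubes, and film it for the true times.

Four volumes of 60% methanol at −40°C is a usual quench, but lactococci can leak, so check the supernatant, or extract whole broth and subtract a matched filtrate.

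If you can't change the port, run the existing line continuously at 2 mL/s. That leaves a two-second lag and costs 240 mL, so use it only as a fallback. Rehearse either arrangement with dye to check mixing time.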